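A gel film holding curcumin nanoparticles can take hours to fall apart in saliva. Load it with five times as much of this poorly soluble drug and less may come out in total, probably because it precipitates within the gel. More generally, a system crowded with hydrophobic material can deliver less than a lightly loaded one.

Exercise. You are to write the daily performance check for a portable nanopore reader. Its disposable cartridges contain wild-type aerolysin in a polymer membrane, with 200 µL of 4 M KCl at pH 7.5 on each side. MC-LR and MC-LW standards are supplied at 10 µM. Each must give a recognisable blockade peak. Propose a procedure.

Solution. The open choice is how much hydrophobic material to load, and a generous amount can suppress the output it was meant to guarantee. Read the standard as the drug, and clean events as its release. Heavy loading could make sound cartridges fail.

A film is best rescued by changing its matrix, but here you adjust dose and voltage. In ordinary bilayers with this electrolyte, aerolysin captures microcystins efficiently and retains them for long spells. Excess brings two-level blockades that often persist, possibly from sticking or successive entry. Suspect the same in polymer.

Dilute the standards to 1 µM in electrolyte. In separate cartridges, replace 10 µL of cis solution with MC-LR, giving 50 nM, or 5 µL with MC-LW, giving 25 nM. Record at 160 mV. Before fixing the procedure, also test twofold and fourfold lower concentrations, and adopt one whose blockades have a single level and return to baseline.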